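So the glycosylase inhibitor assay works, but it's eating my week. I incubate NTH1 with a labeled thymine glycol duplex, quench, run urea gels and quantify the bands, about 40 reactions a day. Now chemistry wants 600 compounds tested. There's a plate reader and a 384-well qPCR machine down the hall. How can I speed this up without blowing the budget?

Switch to a fluorogenic version of your substrate and read it in 384-well plates. Put a fluorophore on the end of the lesion strand, with the thymine glycol about five or six bases in, and a quencher opposite it on the complement. When NTH1 cuts, the short fragment melts off and fluorescence rises. One synthesis should cover the screen, and 600 compounds fit on two plates, or four in duplicate.

I'd use the plate reader if it reads 384 wells and holds temperature. Otherwise, the qPCR machine works well held at 37°C with a read every minute, using raw fluorescence with reference dye normalization off. Start with 20 µL reactions containing 25 to 50 nM substrate in your current buffer plus 0.01% Tween 20, which reduces sticking and aggregation. Titrate the enzyme for a linear signal over 20 to 30 minutes, keeping substrate near or below Km so you catch competitive inhibitors.

Before screening, run half a plate with enzyme and half without, at your final DMSO concentration, and aim for a Z' above 0.5. Then screen at 10 to 20 µM with no more than 1% DMSO and 16 of each control per plate. Preincubate for 15 minutes and start with substrate from a multichannel. Ask chemistry to supply the compounds already plated, which may save you more time than anything else.

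Use initial slopes, and check the first read for fluorescent compounds. Retest anything above about 50% inhibition as a dose response, add it to fully cleaved substrate to catch quenchers, and use a dye displacement test to catch DNA binders. Only the best dozen or two need your gel assay.

If the signal develops slowly, NTH1's lyase step may be limiting. Adding APE1 with magnesium can help, but you'll need to counterscreen against it. If a new oligo is unaffordable, pool five compounds per reaction on your gels. That's about three days, plus retesting positive pools, provided hits are rare.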